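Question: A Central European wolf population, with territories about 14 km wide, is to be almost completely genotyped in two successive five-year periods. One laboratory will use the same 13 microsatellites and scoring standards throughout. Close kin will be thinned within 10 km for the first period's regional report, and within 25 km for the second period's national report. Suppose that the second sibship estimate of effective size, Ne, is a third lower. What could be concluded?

Model answer: Inconsistent genotyping is the obvious suspect, but the laboratory, markers and scoring are the same in both periods.

The rule for admitting data does change, however, and it expands past the size of the natural sampling group. When processing changes together with time, their effects are confounded. One cannot rescue the comparison by arguing that the processing must work in the opposite direction, unless that direction has been verified.

Here such an argument would run that wider thinning removes more siblings, which raises Ne, so the true decline must be even steeper. Yet in near-censuses of wolves, extending the distance from 10 to 25 km can itself depress the estimate by a third or more. The effect has limited support and no established explanation. Removal of neighbouring breeders and a sample-size effect with few markers are both candidates. It is large enough to account for the entire difference, so a stable population might be declared to be shrinking.

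No trend can therefore be inferred, since thinning beyond territory scale may have biased the second figure downward. Both periods should be reanalysed at one distance matching a territory, 10 to 15 km, with identical relatedness thresholds and model settings. Results at smaller and larger distances should be given with their sample sizes. Each period's estimate should then be compared with a demographic Ne from lifetime reproductive records or, failing those, with the number of packs. A decline becomes credible if it persists at the common, territory-sized distance and the demographic benchmark supports it.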